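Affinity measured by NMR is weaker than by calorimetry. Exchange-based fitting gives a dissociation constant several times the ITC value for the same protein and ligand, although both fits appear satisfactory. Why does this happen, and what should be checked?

Usually the NMR value is the less secure one, because exchange fits determine Kd indirectly. In fast exchange, population and shift difference trade off against each other. With protein far above Kd, free ligand is also a small difference between large numbers, so a 10% concentration or population error can change Kd severalfold.

Start by refitting with Kd fixed at the ITC value. If the fit is about as good, there is no real disagreement. Otherwise, check ligand concentration by quantitative NMR and protein by absorbance, then fit several ligand ratios at two fields, fixing shift differences from the free and saturated spectra.

Next, compare conditions. Temperature, pH, salt and DMSO can all change affinity, so run ITC in the NMR buffer with the same stocks. Check that its stoichiometry is near the expected value, dilution heats are subtracted, and cell concentration is roughly 10 to 100 times Kd.

If the gap remains, look for an extra process. Binding-site peaks that stay weak near saturation suggest exchange within the complex, which raises the bound R2. With a few percent bound, a CPMG fit assuming equal R2 values can compensate by lowering the bound population, inflating Kd. Fix that population from the ITC Kd, float both R2 values and check that large bound values fall on the weak peaks. Dispersion in the free or fully saturated protein suggests that a three-state model is needed. Shifts or linewidths that change on diluting the free protein point to self-association, which calls for a lower concentration.

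A fluorescence titration makes a good tiebreaker. Until then, quote a well-controlled ITC value for affinity and describe the NMR rates as apparent.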